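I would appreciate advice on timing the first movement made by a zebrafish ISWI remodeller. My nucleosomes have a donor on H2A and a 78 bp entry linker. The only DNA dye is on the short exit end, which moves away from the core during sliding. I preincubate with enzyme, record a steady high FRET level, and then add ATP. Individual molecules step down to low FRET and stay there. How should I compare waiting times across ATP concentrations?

Dye-induced failed attempts are a concern when an entry-side label must move into the core. Evidence there is mixed, so such constructs need a sliding gel against unlabelled nucleosomes. Your dye moves outward, and your baseline already includes enzyme binding, so use the ordinary analysis.

Select one octamer labelling class and exclude blinking and bleaching, confirming that the acceptor survives. Measure the time from ATP arrival to the first downward step. Plot survival curves for each concentration, censoring traces that end before moving, and compare median waits with bootstrap confidence intervals.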